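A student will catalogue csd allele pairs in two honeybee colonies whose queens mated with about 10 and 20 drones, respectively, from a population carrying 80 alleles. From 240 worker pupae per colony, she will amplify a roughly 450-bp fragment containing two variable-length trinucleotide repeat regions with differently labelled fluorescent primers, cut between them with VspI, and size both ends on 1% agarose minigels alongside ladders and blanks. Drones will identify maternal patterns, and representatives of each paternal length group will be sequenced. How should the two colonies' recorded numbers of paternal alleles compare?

Start with what is in the hives. If the 80 alleles are about equally common, 10 drones should carry roughly 9 or 10 distinct alleles and 20 drones roughly 18. Sampling 240 workers should catch nearly all of them, so the true difference is close to twofold.

Now follow one amplified molecule. VspI cuts it into two labelled pieces averaging about 225 bp, each differing from its counterparts in other alleles by a few triplets, or sometimes a few tens of bases. It keeps that length through digestion and loading. Then it enters 1% agarose, whose pores are so wide that it is barely sieved. Over half an hour or so it travels a few centimetres, diffusing as it goes and while the gel waits to be imaged. A neighbour 3 or 6 bp longer ends up a fraction of a millimetre behind, within a band around a millimetre thick. The label tells you which end it came from, but neither label nor ladder sharpens the band. Roughly 20 to 30 bp would be needed for a dependable distinction, and many paternal fragments will also merge with maternal ones.

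Some different alleles would share both lengths even with perfect sizing. With two variable regions measured separately, I'd expect that to lose only a minority and leave the colonies clearly different. The gel is the much larger problem, because it collapses the range into a few bins that even ten fathers can largely fill. Sequencing a few representatives per bin will leave many alleles unseen.

I'd expect both colonies to record only a handful of paternal types, roughly three to six, with the 20-drone colony equal or slightly ahead and well short of double. She should run the same labelled digests by capillary electrophoresis with an internal size standard, then sequence several workers per group. That should recover something approaching 9 versus 18.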